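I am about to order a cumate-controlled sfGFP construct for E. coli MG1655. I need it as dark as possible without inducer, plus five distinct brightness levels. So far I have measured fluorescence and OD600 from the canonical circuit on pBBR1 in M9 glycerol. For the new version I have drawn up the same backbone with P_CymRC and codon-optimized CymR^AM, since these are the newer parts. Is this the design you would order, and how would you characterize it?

On pBBR1, the two substitutions in CymR^AM, S110G and A171V, raise the uninduced signal and squeeze the response into a narrower range of low doses. This holds even in E. coli, so the newer repressor works against both your goals.

Keep P_CymRC and the codon-optimized cassette in your order, but specify serine at 110 and alanine at 171. Change both, since each substitution adds leak. The result, CymR^GV, should be tighter than either parent.

That ranking has limited support beyond this backbone, so run all three circuits together under your conditions. Include solvent alone and cumate from a few micromolar to about 200 µM, or higher if there is no plateau. Plot (fluorescence − blank fluorescence)/(OD600 − blank OD600), judging baseline, maximum and graded range separately. Reciprocal residue swaps can help explain an unexpected order.

Confirm the off state by western blot, then with an enzyme reporter against an enzyme-free control. If the remaining leak matters, try single-copy integration and retest. Before any physiology work, compare empty circuit with bare backbone, with and without cumate.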